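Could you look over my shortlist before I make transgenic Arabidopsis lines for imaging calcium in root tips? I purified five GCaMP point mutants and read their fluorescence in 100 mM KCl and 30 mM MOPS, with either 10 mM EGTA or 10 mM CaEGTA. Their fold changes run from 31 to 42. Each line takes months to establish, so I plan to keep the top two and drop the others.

Cutting now could cost you your best sensor. Your buffers lack magnesium, which at millimolar levels can brighten calcium-free GCaMP severalfold while leaving saturated fluorescence unchanged. One mutation can greatly alter that effect, so similar scores may conceal very different performance in cytosol.

Reread all five at matched concentration, calcium-free and saturated, with and without 1 mM free Mg²⁺, allowing for chelation. Rank them by saturated divided by calcium-free fluorescence with magnesium present. The evidence comes from only a few related sensors, so confirm your leaders in root cells before establishing lines.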